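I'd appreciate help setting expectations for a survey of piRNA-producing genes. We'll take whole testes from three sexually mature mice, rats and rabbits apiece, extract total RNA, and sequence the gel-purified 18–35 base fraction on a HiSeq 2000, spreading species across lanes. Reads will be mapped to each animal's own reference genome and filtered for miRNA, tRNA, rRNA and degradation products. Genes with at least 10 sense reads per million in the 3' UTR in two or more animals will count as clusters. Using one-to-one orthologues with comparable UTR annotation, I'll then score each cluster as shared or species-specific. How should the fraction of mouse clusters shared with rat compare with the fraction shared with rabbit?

I'll start with what this method relies on. Identifying piRNAs by size and mapping grew out of work on fly gonads and rodent testes, where they are abundant, distinctively long and matched to good genomes. Does rabbit fit? Its mature testes are also full of spermatocytes and spermatids, and mammalian piRNAs of roughly 24 to 32 bases sit comfortably inside the gel slice, so I see no reason for selective loss.

I do wonder about the denominator. Intergenic pachytene piRNAs dominate adult libraries, so a different proportion in rabbit could push genic clusters across 10 reads per million. However, all three species are sampled at maturity. I'd expect some borderline calls to change, whereas reversing the ranking would probably take a severalfold distortion.

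Rabbit's less complete genome annotation could also make clusters seem absent. Restricting the comparison to one-to-one orthologues with comparable UTRs removes most of that problem, and any remainder would probably just widen the gap slightly.

That leaves ancestry as the main influence. Mouse and rat separated roughly 12 to 20 million years ago, while their lineage split from rabbit's roughly 80 million years ago, allowing much more turnover in UTR sequence and piRNA production.

I therefore expect a clearly larger fraction of mouse clusters to be shared with rat than with rabbit, using the same eligible mouse genes for both fractions. Sharing should be incomplete even with rat, and the rabbit overlap should mostly be a smaller conserved core found in all three species.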